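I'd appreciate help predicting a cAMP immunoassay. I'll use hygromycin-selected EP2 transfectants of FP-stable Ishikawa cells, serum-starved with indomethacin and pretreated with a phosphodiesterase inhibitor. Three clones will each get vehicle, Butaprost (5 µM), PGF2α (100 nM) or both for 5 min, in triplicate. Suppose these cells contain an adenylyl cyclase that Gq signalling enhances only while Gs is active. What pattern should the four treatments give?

Butaprost activates EP2, which couples to Gs and stimulates adenylyl cyclase. With phosphodiesterases inhibited, five minutes is ample for cAMP to accumulate. PGF2α activates FP, which couples to Gq, but your cyclase responds to that input only while Gs is active.

Could PGF2α alone switch on Gs as well? It would have to activate EP2 directly or release enough endogenous PGE2 to do so. At 100 nM it is well below the roughly micromolar concentrations needed at EP2, and indomethacin suppresses prostaglandin synthesis, so neither route should contribute much. When Butaprost supplies active Gs, however, the FP signal can increase cyclase output.

The absolute values will vary among clones with receptor expression, so compare treatments within each clone. All three should give the same order: vehicle ≈ PGF2α < Butaprost < Butaprost plus PGF2α. PGF2α alone will leave cAMP near baseline, Butaprost will raise it clearly, and the combination will raise it by more than the sum of the two separate increases.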